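Does a measurement describe what was there, or what has lasted? Neutrophils in cattle blood begin programmed death within hours, even when chilled, so an evening assay understates the health of cells drawn that morning. Any sample whose own machinery keeps running can misrepresent its starting state.

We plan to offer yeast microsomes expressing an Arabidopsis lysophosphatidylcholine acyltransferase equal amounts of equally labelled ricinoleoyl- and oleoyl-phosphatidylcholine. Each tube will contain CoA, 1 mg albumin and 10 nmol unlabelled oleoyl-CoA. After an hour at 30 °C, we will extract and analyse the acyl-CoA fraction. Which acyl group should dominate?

Here too, what we count waits amid active biology, and will dwindle. Acyl-CoA corresponds to the living cells, and yeast thioesterases to the death programme. Oleate will dominate, although ricinoleate is removed three to six times faster.

The imbalance is peculiar to this system. Without albumin, the microsomes hydrolyse ricinoleoyl-CoA about five times faster than oleoyl-CoA, and albumin protects only the latter. Nearly all released ricinoleate becomes free acid despite the unlabelled ester.

Blood can be processed sooner, but this product decays as it forms. Therefore separate the chloroform phase by thin-layer chromatography, add each free acid's counts to its acyl-CoA counts, and subtract an empty-vector control. Include a tube with excess dithionitrobenzoic acid, a CoA scavenger, which should leave only traces unless phospholipases are responsible.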